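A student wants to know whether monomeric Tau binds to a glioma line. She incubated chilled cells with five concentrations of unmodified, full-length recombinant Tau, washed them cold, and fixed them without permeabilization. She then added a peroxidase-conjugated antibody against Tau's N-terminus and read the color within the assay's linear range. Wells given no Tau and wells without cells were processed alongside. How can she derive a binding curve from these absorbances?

The peroxidase arrives only after binding and fixation. A bulky enzyme fused to Tau's N-terminus beforehand can abolish binding, apparently by masking that region, and calls for comparison with a C-terminal fusion. This Tau bound with both ends free, so ordinary background subtraction applies.

Each absorbance A sums cell-bound Tau, Tau on plastic, and detection background. Subtracting the zero-dose reading removes the background, and cell-free wells approximate the plastic's contribution. At dose c, therefore:

Binding signal = [A(cells, c) − A(cells, 0)] − [A(no cells, c) − A(no cells, 0)].

She can plot this against c.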